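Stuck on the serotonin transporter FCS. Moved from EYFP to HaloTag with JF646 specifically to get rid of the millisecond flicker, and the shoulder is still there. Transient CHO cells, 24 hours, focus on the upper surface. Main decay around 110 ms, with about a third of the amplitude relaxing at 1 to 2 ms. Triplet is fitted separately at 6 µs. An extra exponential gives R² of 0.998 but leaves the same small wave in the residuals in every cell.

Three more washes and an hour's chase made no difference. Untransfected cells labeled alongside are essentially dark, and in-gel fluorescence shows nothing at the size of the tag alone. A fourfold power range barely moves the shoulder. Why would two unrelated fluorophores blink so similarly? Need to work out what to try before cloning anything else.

They probably aren't blinking. A shoulder that survives both a fluorophore swap and a fourfold power change points to movement, and the repeated residual wave says an exponential is the wrong shape, whatever the R². Your controls largely exclude free dye and cleaved tag, so hold off cloning.

My first suspect is transporter on internal membranes, since the focus is about 2 µm deep and JF646 enters cells. This pool is common after transient expression and looks full length on a gel. Your 1 to 2 ms implies roughly 10 to 20 µm²/s, too fast for lateral membrane diffusion, but intracellular protein can appear this fast, though the carrier is uncertain. Refit with slow 2D plus fast 3D diffusion, keeping your triplet term, and compare weighted residuals against exponential and anomalous fits.

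The other candidate is vertical movement from membrane fluctuations or instrument vibration. Look for peaks in the intensity trace's power spectrum, and repeat with fans and perfusion off.

To test this for your transporter, first double the pinhole diameter: diffusion times lengthen, while blinking barely changes. Follow with a z-series through the membrane in 0.2 µm steps, plus a cytoplasmic point. Intracellular signal grows in share as you move inward, whereas motion is strongest on both flanks of the intensity peak.

Then label your existing construct with a cell-impermeant Halo ligand if the tag is extracellular, which should shrink an intracellular shoulder. If it is on either cytoplasmic terminus, use five- to tenfold less DNA, wait 48 hours and choose dim cells. For motion, try the adherent membrane or perpendicular line-scanning FCS.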